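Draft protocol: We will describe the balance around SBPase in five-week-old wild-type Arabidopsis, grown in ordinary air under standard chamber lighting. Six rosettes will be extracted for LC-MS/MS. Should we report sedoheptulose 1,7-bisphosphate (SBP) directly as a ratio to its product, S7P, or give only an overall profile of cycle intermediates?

Comments: A direct ratio trusts each peak to represent a single working pool. When bystander material adds substantially to a peak, the pool is overstated. In cassava and maize, much of the apparent SBP remains unlabelled in ¹³CO₂, so their ratios exaggerate restriction at SBPase.

Your material, though, is conventionally grown Arabidopsis, where SBP labels along with the other intermediates. The large unlabelled surplus is missing, and the direct ratio addresses your question better than a profile would.

1. Freeze the rosettes rapidly without shading them.
2. Quantify total SBP and S7P against standards.
3. Calculate the ratio for each plant, and report its mean and spread as your description of that step.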